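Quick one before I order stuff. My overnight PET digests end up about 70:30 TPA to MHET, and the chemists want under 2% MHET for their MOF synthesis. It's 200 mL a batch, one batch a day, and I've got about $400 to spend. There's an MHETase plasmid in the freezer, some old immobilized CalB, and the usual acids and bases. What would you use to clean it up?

I'd use sodium hydroxide. It hydrolyzes MHET readily, costs pennies and fits into the acid precipitation you need anyway.

Filter off leftover PET, then add NaOH to about pH 13, plus one equivalent for the MHET. For a digest with up to 100 mM each of product and buffer, 15 to 20 mL of 5 M should do. Hold at 60 to 70 °C for an hour, loosely covered, and check that a cooled sample is still strongly alkaline. Filter again, with a little activated carbon if it's colored.

While it's warm, slowly add HCl to pH 2, then cool and collect the TPA. Warm precipitation gives a solid that filters better. Resuspend it in water two or three times before drying, since leftover phosphate can interfere with MOF synthesis.

On the first batch, run HPLC on neutralized samples at 30 and 60 minutes, and on the redissolved final solid. If MHET is still above 2%, add more base and give it another hour.

MHETase is the better choice only if you need to avoid the extra salt, and it means a protein prep plus a few hours per batch at 30 °C. I'd skip the old CalB, which tends to be slow on MHET. Spend the money on alkali-resistant PES filters, carbon and an MHET standard if you lack one.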